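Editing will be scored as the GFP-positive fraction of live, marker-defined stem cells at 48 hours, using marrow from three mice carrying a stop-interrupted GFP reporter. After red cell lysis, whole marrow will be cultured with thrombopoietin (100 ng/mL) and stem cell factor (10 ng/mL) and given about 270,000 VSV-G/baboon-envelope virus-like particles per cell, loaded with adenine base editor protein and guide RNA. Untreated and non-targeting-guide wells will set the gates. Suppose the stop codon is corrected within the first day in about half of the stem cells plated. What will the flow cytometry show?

Let's follow a corrected cell. Once the stop codon is repaired, it must transcribe the reporter and accumulate mature GFP, which takes hours and needs no division. Correction within the first day leaves at least another day, so most corrected cells should clear the gate, although the latest may be dim. The particles carry editor and guide, so we have no delivered GFP to mimic editing.

Could such a large dose damage the cells? It might, but we are scoring a fraction of live stem cells, so equal losses among corrected and uncorrected cells cancel. To pull 50% down to about 33%, corrected cells would have to survive or multiply only half as well. All cells share the exposure, the editor is transient, and stem cells divide little in 48 hours, so a bias that large is unlikely. Comparing live stem cell yields in non-targeting and untreated wells will reveal gross toxicity, while later differentiation lies outside this readout.

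We should therefore see roughly half of the live, marker-defined stem cells become GFP-positive, perhaps slightly fewer because of dim cells, with both controls near zero. The measurement should be a fair estimate of editing.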